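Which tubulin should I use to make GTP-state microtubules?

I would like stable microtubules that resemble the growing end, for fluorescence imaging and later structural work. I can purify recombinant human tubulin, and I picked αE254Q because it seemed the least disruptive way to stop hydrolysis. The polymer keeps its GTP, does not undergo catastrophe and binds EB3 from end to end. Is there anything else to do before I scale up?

Yes. Purify αE254N too, and make it about 80% of your tubulin.

Your checks show that hydrolysis is blocked, but a distorted lattice can pass all three. Expect pure Q to add subunits about one and a half times as fast as wild type, nucleate roughly three times as fast, curve, and often have 12 protofilaments. It also shows only about half the probable cap expansion. Switching mutants will not help, since pure N grows slowly with patchy EB3 and pure αE254A hypernucleates. Mixing probably works by breaking up a repeated perturbation.

Try 2 µM Q plus 8 µM N in 1 mM GTP. A little Q, around 5–10%, cures the patchiness, but going above 30% brings back curved, discontinuous growth. Then refine it for your own preps.

1. Run seeded assays at one total concentration with about 40 nM fluorescent EB3. Cover 5–30% Q in small increments, with pure Q, pure N and same-isotype recombinant wild type as controls.
2. Fit a saturating exponential to plus-end speed versus Q fraction, as a straight line will mislead you. Pick the wild-type crossing, provided those microtubules are straight and evenly coated.
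3. Repeat at several concentrations C and fit v = (8 nm/13)(kon·C − koff). You want the wild-type kon, around 4 per µM per second at 30 °C.
4. Check things you never adjusted. Persistence length should resemble wild type, as should the slope of 1/t against concentration, where t is the time to 10% of peak turbidity. Most microtubules should have 13 protofilaments in glycerol-free buffer.
5. Pellet some polymer and confirm its Q:N ratio by mass spectrometry against standards you mixed yourself.

For geometry, leave EB3 off because it changes rise and twist, select 13-protofilament particles, and impose no symmetry. Call the product a mimic, since it binds EB3 about threefold more tightly than native ends. The starting ratio applies to human α1B/βIII, so retitrate if you change isotype, species or buffer.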